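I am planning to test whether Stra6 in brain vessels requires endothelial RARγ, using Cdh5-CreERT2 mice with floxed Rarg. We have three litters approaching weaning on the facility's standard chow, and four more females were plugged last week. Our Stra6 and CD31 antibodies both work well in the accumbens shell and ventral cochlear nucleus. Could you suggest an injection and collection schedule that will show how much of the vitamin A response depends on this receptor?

Build the experiment around the new pregnancies. Chow has already induced Stra6 in your existing pups, and that expression can survive deletion for weeks, resembling receptor independence. Liver stores may defeat depletion begun at weaning, so inject those litters at weaning and collect at ten weeks as a maintenance comparison.

1. Move the pregnant females to vitamin A-free food at embryonic day 14. Continue through nursing and weaning, monitoring growth and health.
2. At four weeks, give knockouts and Cre-negative littermates 2 mg tamoxifen intraperitoneally daily for three days.
3. At five weeks, supply a matched diet with 14,000 IU/kg vitamin A to bring up control expression. Refeed six or seven per genotype and leave additional mice depleted.
4. At six weeks, perfuse, keeping the brainstem attached, and verify deletion.
5. Measure the Stra6-positive percentage of CD31-positive vessel length, separating strong from weak staining.

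Dependence is 1 − (knockout induction / control induction), where induction is refed minus depleted signal. The schedule rests on limited evidence, so check that depleted mice stain faintly and refed controls match continuously supplemented ones.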